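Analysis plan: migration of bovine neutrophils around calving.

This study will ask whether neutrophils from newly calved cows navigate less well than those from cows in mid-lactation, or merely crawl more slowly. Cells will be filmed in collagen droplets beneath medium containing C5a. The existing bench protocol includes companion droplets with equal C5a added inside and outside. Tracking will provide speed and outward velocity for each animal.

We will add C5a-free and gel-only droplets for every cow. Navigation will be estimated as test outward velocity minus C5a-free velocity, which should be near zero. Gel-only droplets should confirm direction by showing inward migration. Companion speed minus C5a-free speed will measure chemokinesis. Both estimates will be compared between groups, with cows as replicates.

Companion drift will be reported separately, because collagen might adsorb C5a and leave an outward gradient. Subtracting it could erase much of a weak response. This possibility rests on sparse evidence, so no fixed correction will be applied.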